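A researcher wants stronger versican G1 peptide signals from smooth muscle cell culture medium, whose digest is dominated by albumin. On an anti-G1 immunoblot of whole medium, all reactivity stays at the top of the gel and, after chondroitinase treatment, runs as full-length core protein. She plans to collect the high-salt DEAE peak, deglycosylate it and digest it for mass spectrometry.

**When can this preparation weaken G1 signals?**

It does so when proteases have separated much of the G1 from the glycosaminoglycan-bearing region, as in aneurysmal aorta. The freed fragments elute early, and an overall proteoglycan enrichment of about threefold cannot make up for them. G1 then falls while C-terminal G3 tends to rise, and a whole-protein figure may show neither change.

**Does that apply to her medium?**

It does not. Her blot examined the medium before any separation and found G1 only on full-length, chain-bearing versican. There is no detectable pool of free G1 to lose. The domain should travel with the chains into the high-salt peak, while most albumin leaves earlier.

**How should she proceed?**

She should follow her plan and keep her G1 peptides. She can dialyse into 150 mM NaCl at pH 7.5, run the gradient, and locate the late peak with dimethylmethylene blue. After desalting, deglycosylation and trypsin digestion, she should expect stronger signals. Running starting medium at the same peptide load will show how much she gained.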